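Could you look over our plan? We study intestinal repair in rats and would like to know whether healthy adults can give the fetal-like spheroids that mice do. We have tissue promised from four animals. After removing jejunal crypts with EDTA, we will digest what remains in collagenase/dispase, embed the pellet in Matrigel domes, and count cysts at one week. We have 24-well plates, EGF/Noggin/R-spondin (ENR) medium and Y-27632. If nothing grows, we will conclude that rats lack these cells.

Empty domes would not justify that conclusion. Even in mice, this fraction fails in around two-thirds of animals when embedded directly, while letting it attach before covering makes it dependable. That knowledge comes from one laboratory and is not established for rats, so I would halve each digest, keep your domes for one half, and treat the other as follows.

Prepare wells with 150–200 µL of solidified Matrigel. Pipette on the washed cells in about 250 µL liquid ENR, then leave the plate for an hour at 37°C in 5% CO2. This is the essential part, and cells premixed with gel will miss it even on a coated well. Ease off the liquid, apply 100–150 µL Matrigel, and let it set.

Give both formats 500 µL ENR with 10 µM Y-27632 for 48 hours, then basal medium every other day. Start looking for cysts around day six. Passage them into domes and check that they keep growing without mesenchyme or growth factors. Include a mouse digest as a handling control, and treat a negative rat result as inconclusive.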